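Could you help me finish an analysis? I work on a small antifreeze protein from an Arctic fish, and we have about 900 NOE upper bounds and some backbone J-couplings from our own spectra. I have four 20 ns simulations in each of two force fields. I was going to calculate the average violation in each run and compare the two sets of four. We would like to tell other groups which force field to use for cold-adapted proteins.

Your data can show which ensemble fits this protein better, but first turn each set of four runs into one ensemble. A contact formed in only some runs can satisfy an NOE overall, although the other runs each appear to violate it.

For every proton pair, average r^−3 over equal windows from all four runs, then raise the result to −1/3. That exponent suits windows up to about the tumbling time. Yours may be longer, so repeat with −6 and −1/6. Subtract the bound, corrected once for pseudoatoms, set negative values to zero, and average over the entire list.

Next, sort the violations by size. If the biggest share a residue, return to your spectra, because one wrong assignment could choose your winner. Make any defensible change for both force fields and show the scores before and after.

Then drop each run in turn, and see whether couplings, hydrogen bonds and compactness tell the same story.

I would hold back the recommendation. Repeats cannot tell you how the next protein will behave. That takes dozens of proteins, several metrics and a mixed-effects model treating protein as random.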